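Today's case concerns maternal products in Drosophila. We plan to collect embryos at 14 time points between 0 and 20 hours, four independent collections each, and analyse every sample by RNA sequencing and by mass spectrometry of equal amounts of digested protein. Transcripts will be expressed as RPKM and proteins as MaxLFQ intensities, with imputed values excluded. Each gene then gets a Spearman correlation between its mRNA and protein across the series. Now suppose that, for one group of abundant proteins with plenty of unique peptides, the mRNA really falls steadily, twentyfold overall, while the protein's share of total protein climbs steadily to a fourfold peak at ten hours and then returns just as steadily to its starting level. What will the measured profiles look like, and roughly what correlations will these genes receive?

We first ask what each measurement tracks. RPKM reports a transcript's share of the sequenced RNA, and because we digest equal amounts of protein, MaxLFQ follows a protein's share of the total, which is the quantity that rises and falls here.

Could the choice of MaxLFQ itself decide the correlation? It builds each profile from ratios of the same peptides between samples, so differences in ionisation efficiency largely cancel. Abundant proteins with many unique peptides supply plenty of ratios and few missing values. Another algorithm might make the fourfold peak look a little taller or shorter, but Spearman correlation uses only the order of the values within each gene. Swapping a few similar values would barely move it, and a large change would require erasing or displacing the peak, which is implausible for such well-measured proteins.

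We can therefore work from the true shapes. For ten hours, protein rises as mRNA falls, and for the next ten they fall together. Each protein level occurs once with high mRNA and once with low mRNA, so the two halves cancel if sampling is even. Crowding the time points early would tip the coefficient modestly negative.

We should see mRNA declining roughly twentyfold and protein tracing an arch that peaks about fourfold higher at ten hours. These genes will receive correlations near zero, roughly within 0.3 either way, even though both profiles are measured faithfully.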